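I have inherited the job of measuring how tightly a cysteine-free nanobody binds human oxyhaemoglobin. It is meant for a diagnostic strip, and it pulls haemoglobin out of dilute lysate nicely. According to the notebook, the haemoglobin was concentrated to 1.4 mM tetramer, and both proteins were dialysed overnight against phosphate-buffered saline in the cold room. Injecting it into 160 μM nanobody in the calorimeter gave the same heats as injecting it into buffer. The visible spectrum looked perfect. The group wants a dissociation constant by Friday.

My first impulse is to change the temperature, but the sample history comes first. Millimolar oxyhaemoglobin left overnight without reductant can give a false negative, even at 4 °C. The probable reason is that autoxidation releases superoxide and peroxide, which damage binding surfaces. The spectrum cannot reassure me, because it reports on the haem and says little about side chains. I will mark this run inconclusive.

Adding reductant to the old tubes may not undo anything, so I need fresh batches of both proteins. I will dialyse them overnight at 4 °C against excess phosphate-buffered saline with fresh 1 mM β-mercaptoethanol, which is 70 μL of neat liquid per litre. That is the change that matters, and this nanobody has no disulphides to lose. I will save the dialysate for dilutions and blanks.

Next I will inject 1.3 mM tetramer in 2 μL steps into 160 μM nanobody at 25 °C. Tetramers split into dimers on dilution and give their own heat signal, so I must subtract a full haemoglobin-into-dialysate run. One nanobody per αβ dimer would fit as 0.5 tetramers per nanobody.

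As a cross-check, I will gel-filter fresh proteins into the same plain buffer, promptly inject 700 μM nanobody into 30 μM haemoglobin, and subtract a nanobody-into-buffer blank. The constants should roughly agree, provided the nanobody is soluble enough to reach saturation.

The evidence for the reductant comes from one receptor system, and the oxidation is inferred, so I will test a known binder against both the old and the protected haemoglobin. Binding to the protected sample alone would show that handling was at fault.

Only if protected material also gives a flat trace will I vary the temperature. I would then repeat the pull-down with the purified proteins, because weak binding can hide beneath the dissociation heat.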